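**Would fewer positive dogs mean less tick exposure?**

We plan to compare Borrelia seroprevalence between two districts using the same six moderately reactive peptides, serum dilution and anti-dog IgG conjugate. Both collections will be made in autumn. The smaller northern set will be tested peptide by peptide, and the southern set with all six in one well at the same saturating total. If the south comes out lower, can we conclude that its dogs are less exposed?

**Accepted answer**

In only one arm of your comparison do the reagents have to split a fixed capacity. Spreading a necessary resource thinly can depress a readout with no defect in the sample. Enzymologists see something similar when extra oxygenase lowers activity in a cell extract, probably by tying up scarce partner proteins in incomplete assemblies.

For you, the scarce item is coating space. A southern dog that recognises one peptide meets it at a sixth of the northern density, so the format alone might produce your regional difference.

With human sera, a shared well typically gives less than the best peptide alone, even when antigen is abundant. Antibodies probably lose their second foothold and rinse away. Strong peptides mostly keep their sensitivity, but moderate ones may not. For dogs I can only suspect this, and labs report conflicting outcomes with small pools.

Before drawing any conclusion, run the northern sera in both formats, including weak and single-peptide reactors. Establish the pool's own cutoff with negative dogs, and compare positives at matched specificity. If the pool misses dogs that separate wells detect, test the south peptide by peptide too.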